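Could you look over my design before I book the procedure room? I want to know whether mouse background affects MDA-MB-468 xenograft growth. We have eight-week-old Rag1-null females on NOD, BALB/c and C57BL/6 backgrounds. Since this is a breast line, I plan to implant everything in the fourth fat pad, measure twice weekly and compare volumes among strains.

Add a flank arm to every strain. Backgrounds that look alike in the fat pad can separate under the skin. Keep the fat pad arms as well, because some host effects, such as that of losing integrin α11, may show only there. These patterns rest on MDA-MB-231, so your line needs its own estimate.

First, pilot both sites to set timing and group sizes. Then randomize females within each strain to a site, using one cell preparation at 2.5 million cells per 100 µL of PBS. Add Matrigel only if engraftment requires it.

Follow length × width²/2 for four weeks and compare near day 21, adjusting both to your pilot so that tumors are still below roughly 500 mm³. Analyze log volume with strain, site, time, their interactions and a random mouse effect. Test strain by site, and report each site's strain ratios with confidence intervals. Use NOD versus C57BL/6 in the flank to check sensitivity.

If strains match at one site, limit that conclusion to that site, dose and time.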